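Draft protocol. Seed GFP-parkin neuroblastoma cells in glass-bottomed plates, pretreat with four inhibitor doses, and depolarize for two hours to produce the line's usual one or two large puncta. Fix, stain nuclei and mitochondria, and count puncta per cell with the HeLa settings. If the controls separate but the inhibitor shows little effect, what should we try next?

Comments. The draft equates the number of objects with the amount of material. That fails wherever several units are read as one. In DNA sequencing, for instance, short-read assembly can collapse two identical vector copies, so that a double construct looks single.

Here, segmentation collapses many parkin-bearing mitochondria into one punctum, which survives partial inhibition in smaller, dimmer form. Counts can thus pass the control test and miss the drug's effect, prompting a needless dose increase or the loss of a useful compound.

For this morphology, area and intensity should be the main readouts whatever the counts show. The same images will serve.

1. Check that the HeLa size limits do not discard large puncta.
2. Sum punctum area in each cell, and divide mean punctum fluorescence by mean fluorescence in the remaining cytoplasm.
3. Give cells without puncta zero area and no ratio, and report their frequency.
4. Compare doses across independent plates, checking for cell loss and altered mitochondrial clustering.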